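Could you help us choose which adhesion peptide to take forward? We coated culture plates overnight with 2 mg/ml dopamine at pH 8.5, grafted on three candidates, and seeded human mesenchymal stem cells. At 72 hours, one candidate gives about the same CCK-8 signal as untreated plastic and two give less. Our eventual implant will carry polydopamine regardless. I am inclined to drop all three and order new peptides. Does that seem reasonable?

Keep them until you have run polydopamine alone. Your comparison credits each peptide with the effect of the layer underneath it.

On plastic that already supports cells, that layer can improve attachment while slowing division. Expect its signal to exceed plastic for roughly 12 hours and fall below it over 24–72 hours, because fewer cells accumulate at similar activity per cell. A peptide that matches plastic could therefore be recovering lost growth. Testing free polydopamine cannot settle this, since the effect needs contact with the coating.

1. Prepare plain, polydopamine-only and peptide-grafted wells together, with cell-free blanks for each.
2. Seed at most 4,000 cells per well in 96-well plates, and read at 6, 24, 48 and 72 hours.
3. Divide each peptide's blank-corrected signal by the time-matched polydopamine-only signal. Advance candidates that stay reproducibly above 1 at the later readings.
4. Confirm cell numbers by DNA content and division by EdU.

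The slowdown has not appeared in every laboratory, so use your polydopamine-to-plastic ratio to check whether you have it and how large it is.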